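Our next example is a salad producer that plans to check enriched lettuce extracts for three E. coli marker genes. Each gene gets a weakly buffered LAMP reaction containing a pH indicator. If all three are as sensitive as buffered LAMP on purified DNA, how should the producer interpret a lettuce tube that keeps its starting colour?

That negative is provisional. With one Vibrio primer set in spiked, autoclaved shrimp, amplification can occur without clear colour, even though purified DNA and other targets read well. Whether lettuce assays do this needs checking.

For every gene, spike clean lettuce in replicate, tenfold from 1 to 10,000 CFU per 2.5 g, including unspiked controls. Enrich and extract normally, then compare colour and qPCR detection limits on the same extracts. Where colour is less sensitive, retest that gene's negatives by qPCR. Before a gene is validated, confirm any negative that would release lettuce.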